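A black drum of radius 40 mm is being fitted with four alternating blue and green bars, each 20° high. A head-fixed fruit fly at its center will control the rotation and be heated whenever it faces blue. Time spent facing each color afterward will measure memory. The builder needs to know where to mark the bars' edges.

The memory score arises from images paired with heat, and on black it is strongest when colors fall about 20° above the eye's equator. Eye-level bars can leave no memory despite normal discrimination and heat avoidance.

A point at height h has elevation arctan(h/R). Upward head pitch p reduces its frontal retinal elevation to approximately arctan(h/R) − p. Leveling the head therefore gives h = R × tan(elevation).

Edges at 10° and 30° thus belong 7.1 and 23.1 mm above the eye. The 20° target is an empirical starting value, so confirm it with heat-off tests.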